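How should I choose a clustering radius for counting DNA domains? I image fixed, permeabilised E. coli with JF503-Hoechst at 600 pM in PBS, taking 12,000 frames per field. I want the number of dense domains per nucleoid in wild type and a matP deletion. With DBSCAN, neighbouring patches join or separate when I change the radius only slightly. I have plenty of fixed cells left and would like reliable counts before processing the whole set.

**Accepted answer:** Sharpen the localisations before tuning the radius, because no clustering setting restores boundaries lost to blur. Your easiest gain is the buffer.

Make up 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl on the day, correcting to pH 8.0 with the MEA already in. Add your probe and skip the oxygen scavenger. People choose PBS because PAINT works without thiols, but your dye is considerably brighter in this mixture. Localisation error should drop by around a third.

You might worry that thiol will chop events into blinks and create false clusters. Event lengths normally stay similar, and you can check. Record the same cells in both solutions with identical settings, rinsing at least three times between. Before merging, compare durations, photons per frame and NeNA precision, and make sure the localisation rate holds steady.

Next, reimage both strains in the new buffer, merge consecutive localisations, and cluster at matched localisation densities. Trust only differences that persist across several radii. Credit any improvement to the full recipe unless you also run a matched MEA-free control.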